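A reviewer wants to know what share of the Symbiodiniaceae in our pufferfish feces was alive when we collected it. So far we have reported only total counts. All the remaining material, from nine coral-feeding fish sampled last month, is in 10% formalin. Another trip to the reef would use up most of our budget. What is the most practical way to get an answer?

Your existing samples may well provide it. Symbiodiniaceae fixed alive reportedly still exclude trypan blue, whereas previously dead cells stain even when they look intact. Mix two parts 0.4% dye with three parts homogenized, sieved sample, wait five minutes, and report brown/(brown + blue) per fish as the fraction alive at fixation.

The evidence is thin, particularly for stored material, so check healthy cells, heat-killed cells and known mixtures, all fixed and stored similarly. Use morphology, which probably overstates viability, only if those controls fail.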